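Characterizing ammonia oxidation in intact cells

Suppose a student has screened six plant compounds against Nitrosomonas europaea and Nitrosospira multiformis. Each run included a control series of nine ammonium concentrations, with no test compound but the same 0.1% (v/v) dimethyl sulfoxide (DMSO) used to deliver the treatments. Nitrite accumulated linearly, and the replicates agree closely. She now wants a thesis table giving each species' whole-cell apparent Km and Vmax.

Fitting the existing controls would describe cells exposed to DMSO. At 0.1%, this solvent can lower both parameters by about a tenth to a third without slowing growth, and N. multiformis appears to be the more sensitive species. The table therefore needs solvent-free measurements. The existing values should be labeled as solvent-specific and probably low.

The rate equation, v = Vmax × S/(Km + S), shows why the bias escapes notice. At low substrate concentration S, the rate depends on Vmax/Km, which changes little when both fall together. The plateau drops, yet the curve still fits well. This resembles uncompetitive inhibition, though it proves no mechanism.

To obtain reference values and test the controls together, proceed as follows.

1. Divide each of about four independent washed cultures per species between plain medium and 0.1% DMSO. Run full curves to saturation side by side. Add 0.05% and 0.2% treatments to examine dose dependence.

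2. Keep pH and temperature fixed, and specify whether Km means total ammonium or free ammonia. The free fraction is 1/(1 + 10^(pKa − pH)), where pKa is about 9.25 at 25 °C.

3. Fit each curve separately. For each culture and parameter, divide the DMSO estimate by the solvent-free estimate.

4. Take logarithms of these ratios, calculate mean ± t × SD/√n, and exponentiate the limits. For a 95% interval with four cultures, t is 3.18. Reuse the controls only if both intervals fall within a tolerance chosen beforehand. Lack of significance does not show equivalence.

5. Tabulate solvent-free means with confidence intervals across cultures. These express precision, so give the solvent bias separately.

For later mechanistic work, dissolve compounds in medium as far as solubility permits. Otherwise, use minimal, equal solvent across doses, with solvent-only and solvent-free controls.

The evidence is limited to two cultured species and differs among laboratories. No general correction factor is justified, and readers should run this comparison in their own system.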